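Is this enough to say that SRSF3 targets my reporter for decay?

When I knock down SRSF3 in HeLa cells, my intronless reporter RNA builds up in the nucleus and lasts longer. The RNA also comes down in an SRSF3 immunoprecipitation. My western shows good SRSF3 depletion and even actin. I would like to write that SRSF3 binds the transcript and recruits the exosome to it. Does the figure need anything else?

Best answer: Yes, it needs RBM7, ZCCHC8 and MTR4 on that western. They make up the exosome adaptor NEXT, and they drop when you deplete SRSF3 in HeLa. Loss of MTR4 alone can raise an intronless reporter roughly as much as loss of SRSF3, so this route could explain much or all of your effect, even though SRSF3 binds the RNA.

1. Probe every sample for those three proteins, SRSF3, RRP40 and actin. Do this for any NEXT knockdowns too, since MTR4 depletion lowers RBM7 and ZCCHC8, and depleting those two lowers SRSF3.
2. Run diluted control lysate alongside, because a weak antibody can make partial loss look complete. The evidence comes from HeLa westerns and the extent is unsettled, so measure your own.
3. Check mRNA abundance and splicing for any partner that falls. Normal mRNA does not overrule the blot.
4. Repeat with independent siRNAs, and compare SRSF1 or SRSF7 knockdown, which should spare NEXT. Matching siRNAs or an SRSF3 rescue address off-target effects but leave the indirect route open.
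5. Measure a promoter upstream transcript beside the reporter in nuclear RNA, using RRP40 knockdown as a positive control. If both rise without SRSF3, suspect a general decay defect.
6. Put back the missing partners and blot the entire complex again. Adding MTR4 alone may leave the other two low, so a failed rescue only excludes MTR4 loss as the sole cause.
7. Mutate the reporter's SRSF3 sites and follow its decay in undepleted cells. Collect nuclear and cytoplasmic RNA, as export may change too.

For now, write: "SRSF3 promotes turnover of the reporter, either directly or indirectly by maintaining NEXT levels." Recruitment remains plausible, and both could be true. If the partners and the control substrate prove unchanged, this indirect explanation becomes unlikely.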